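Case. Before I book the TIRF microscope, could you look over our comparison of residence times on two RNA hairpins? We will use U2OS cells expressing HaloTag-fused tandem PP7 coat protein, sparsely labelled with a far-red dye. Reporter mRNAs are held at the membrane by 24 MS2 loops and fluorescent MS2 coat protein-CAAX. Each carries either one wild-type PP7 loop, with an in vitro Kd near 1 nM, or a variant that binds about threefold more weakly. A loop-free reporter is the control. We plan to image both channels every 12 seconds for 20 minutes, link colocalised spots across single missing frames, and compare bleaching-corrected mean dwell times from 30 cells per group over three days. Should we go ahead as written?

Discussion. The design depends on binding events lasting several 12-second frames. A Kd of 1 nM does not establish this, because it fixes only the ratio of the off-rate to the on-rate. An on-rate of a million per molar per second implies a dwell of 1,000 seconds, whereas a hundred million, possible for a basic protein meeting RNA, implies 10 seconds. In cytoplasm at 37 °C, salt, helicases and competing proteins could shorten binding well below its in vitro value.

Several other concerns look manageable. Bleaching accumulates over only about 100 exposures and is being corrected. Tandem PP7 coat protein forms one binding unit and each reporter has one loop, so avidity is unlikely. Sparse labelling means that a departing molecule is usually replaced by a dark one, limiting false joins across gaps. The loop-free reporter measures chance colocalisation, although it cannot reveal missed events.

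The sampling interval is the concern that remains. True means of 300 and 100 seconds would be resolved well. With true means of 9 and 3 seconds, however, detected events would average about 1.4 and 1.0 frames, or 16 and 12 seconds. Requiring two frames would give about 28 and 24 seconds. A threefold difference would nearly vanish, and the surviving tracks would be enriched for stuck molecules and chance links. Bleaching correction cannot restore those events, and 30 cells per group would only make the biased answer more precise. The variant would suffer most, so the result could be misread as equal off-rates with weaker binding caused by slower association.

Dwells this short are a real risk, though far from certain, and nothing stated excludes them. The three-day comparison should therefore not be booked as written. One short session should come first, imaging both hairpins and the loop-free control at about half a second per frame as well as at 12 seconds. The final interval should then be set to roughly a fifth of the shorter dwell time, keeping 12 seconds only if the variant stays bound for about a minute or longer.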